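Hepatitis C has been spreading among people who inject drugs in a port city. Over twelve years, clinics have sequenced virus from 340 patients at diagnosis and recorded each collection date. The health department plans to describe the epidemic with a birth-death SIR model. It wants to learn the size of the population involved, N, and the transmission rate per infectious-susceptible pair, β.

With S susceptible and I infectious people, lineages branch at total rate βSI. Initially S ≈ N, so early branching constrains only βN. As susceptibles run out, branching slows, leaving information about N in the tree's shape.

Approximate Bayesian computation extracts this by matching simulated trees to your time-scaled tree. Simulate ten per proposal, pruned to 340 tips. Ladderize all trees and divide branch lengths by each tree's mean.

Similar histories produce similar subtrees, so define K as the sum, over cross-tree internal node pairs, of Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright). Here d² sums squared differences in child branch lengths, and tips or mismatched child configurations score zero. Average K(A,B)/√[K(A,A)K(B,B)] to obtain k. With uniform priors and symmetric proposals, accept with probability min(1, exp[2(k_new − k_old)/τ]), cooling τ from 0.02 toward 0.01.

Prefer BEAST2 for removal and sampling rates, but with default priors v2.1.3 can inflate N about fivefold and shrink β about tenfold, for unknown reasons. Findings vary between labs, so test both methods on simulated alignments resembling yours.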